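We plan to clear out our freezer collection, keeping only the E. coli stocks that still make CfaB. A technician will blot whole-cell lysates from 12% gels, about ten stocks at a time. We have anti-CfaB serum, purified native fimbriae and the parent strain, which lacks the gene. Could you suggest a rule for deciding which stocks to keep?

Any rule based on band position will have your technician judging crude samples against a refined one. That is risky because a measurement can respond to the bulk of a sample as well as to the substance of interest. With CfaB, whole-cell lysate slows the subunit, leaving its band higher than the very same protein from purified fimbriae. A rule saying "must match the pure standard" could send good stocks to the autoclave.

Give the technician a standard that is in lysate too, beginning with the first batch. Grow the parent alongside the stocks and load equal cell equivalents. Add purified fimbriae to some parent lysate before the sample buffer, enough to give a band about as strong as a producer's. Each gel should carry fimbriae alone, this mixture, the stocks and plain parent lysate.

The size of the shift isn't well established, so repeat the controls to fix a tolerance before discarding anything. Then write the rule this way: keep a stock if its band lines up with the spiked parent and is missing from the plain parent. Both bands may sit somewhat above the pure standard, while staying near 15 kDa.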